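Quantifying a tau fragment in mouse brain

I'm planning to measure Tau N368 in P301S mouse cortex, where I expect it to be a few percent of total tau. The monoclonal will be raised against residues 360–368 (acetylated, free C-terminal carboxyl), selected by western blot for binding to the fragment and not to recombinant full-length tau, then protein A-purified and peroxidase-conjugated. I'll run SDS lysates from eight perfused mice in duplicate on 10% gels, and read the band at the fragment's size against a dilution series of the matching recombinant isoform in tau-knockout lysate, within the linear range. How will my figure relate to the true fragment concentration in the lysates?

Residues 360–368 are also present in uncut tau, which here is roughly 20 to 50 times more abundant than the fragment. Cross-reactivity of a few percent could therefore rival your signal in an assay that pooled the two.

Your design makes that unlikely to matter. The immunogen ends in the free carboxyl of Asn368, which exists only after cleavage, and you are selecting a clone that rejects full-length tau in the same format you will use for measurement. The gel adds a second distinction, since losing 73 residues makes the fragment roughly 8 kDa smaller than its parent, enough to resolve at 10%. Any residual binding to the intact transgenic protein would fall mainly outside your band. Direct peroxidase conjugation also avoids secondary-antibody detection of mouse IgG heavy chain in that region.

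With the matching isoform diluted in knockout lysate and readings in the linear range, your figure should be a good estimate of the true lysate concentration, within ordinary western blot error of roughly 10–30%.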